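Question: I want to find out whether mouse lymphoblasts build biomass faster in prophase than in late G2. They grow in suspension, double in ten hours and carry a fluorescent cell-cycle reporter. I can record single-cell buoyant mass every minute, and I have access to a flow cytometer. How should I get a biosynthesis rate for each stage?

Best answer: Start with the fact that your instrument weighs everything, while your question concerns one kind of gain. A total overstates its supposed source whenever a second process joins in, and a baseline lacking that process won't correct it. Chemists who measure polyamine coatings by burning them off nanotubes can overestimate the coating despite a bare-tube blank, probably because coated tubes burn too.

G2 is your bare-tube blank. Cells swell by roughly 10–20% after entering mitosis, and although water is nearly weightless in this measurement, accompanying solutes may register. You could report a prophase burst of synthesis that is really swelling, even if a translation assay rises with it.

So weigh cells with and without EIPA, which inhibits swelling. Try 10 µM, added one to four hours before mitosis and left in. Check that it suppresses the volume increase while sparing G2 growth. Fit the last 30 minutes of G2 and the first 15 of mitosis, dividing each slope by its mean mass. On the cytometer, compare ten-minute O-propargyl-puromycin labelling of prophase cells in both conditions, normalised to G2. If translation is unchanged, the inhibited rates are your better measure of biosynthesis.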